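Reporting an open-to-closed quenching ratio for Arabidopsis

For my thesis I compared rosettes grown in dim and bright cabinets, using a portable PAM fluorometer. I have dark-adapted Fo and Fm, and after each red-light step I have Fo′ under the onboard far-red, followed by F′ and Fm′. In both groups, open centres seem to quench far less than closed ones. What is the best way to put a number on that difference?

Part of that difference could come from your fluorometer. Onboard far-red sometimes boosts the measuring light, pushing Fo′ back towards Fo and making open centres appear weakly quenched.

You can test this afterwards. Restore your settings, measure a piece of inert fluorescent material with far-red on and off, and confirm that a non-fluorescent blank shows no offset. If the on/off ratio is, say, 1.015, divide all your far-red readings by 1.015.

Now take the photosystem I signal off every value, either measured or varied around 30% of Fo. Your ratio is (Fo/Fo′ − 1) × Fm/Fo divided by (Fm/Fm′ − 1). Keep the Fm/Fo term, or healthy leaves will come out at least fivefold too low.

Report a second estimate beside it: the slope of Fm/F′ − 1 against Fm/Fm′ − 1, fitted leaf by leaf with centres reopened and actinic light off. Those paired readings leave almost no time for relaxation, and the two estimates should agree. Roughly two-thirds is plausible for wild-type Arabidopsis, but don't use that as a conversion factor.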